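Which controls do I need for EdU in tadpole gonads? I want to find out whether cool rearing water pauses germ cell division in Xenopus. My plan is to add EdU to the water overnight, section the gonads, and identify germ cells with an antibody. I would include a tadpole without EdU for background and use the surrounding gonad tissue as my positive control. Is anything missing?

Add a control in which the germ cells themselves are known to be multiplying. In larval zebrafish gonads, EdU immersion can miss such cells while their somatic neighbors label well. Findings vary between labs, and tadpoles may not share the problem, so test your own conditions.

Choose a stage at which you expect growth at normal temperature, and confirm it by counting germ cells through whole gonads of untreated siblings at two ages. Within that interval, run your EdU soak on about ten animals beside vehicle-only siblings. Stain both sets for EdU, your germ cell marker and the mitotic marker phospho-histone H3 (pHH3).

If germ cells label reliably, use EdU, lowering the exposure if it reduces their numbers or pHH3 signal. Confirm any negative in the cool group with counts or pHH3 as well. If only soma labels despite rising numbers, don't assume that more EdU will fix it. Compare temperatures using counts and pHH3 in unexposed, stage-matched tadpoles, treating the pHH3 percentage as a relative index.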